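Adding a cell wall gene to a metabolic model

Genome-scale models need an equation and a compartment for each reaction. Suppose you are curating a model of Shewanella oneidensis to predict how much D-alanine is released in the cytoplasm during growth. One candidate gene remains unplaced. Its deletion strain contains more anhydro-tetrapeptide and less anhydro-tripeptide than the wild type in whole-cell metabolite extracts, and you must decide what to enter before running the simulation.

Entering a cytoplasmic L,D-carboxypeptidase now could release D-alanine in the wrong compartment. Turnover products reflect their source, so a wall lacking periplasmic L,D-transpeptidase activity also sheds tetrapeptide-rich fragments.

Make three comparisons with the wild type. Quantify UDP-MurNAc-tetrapeptide, profile muramidase-digested walls, and remeasure cellular and supernatant fragments after blocking import by deleting ampG in each background. Enter cytoplasmic trimming if the precursor accumulates, 3-3 cross-links remain and blocking import erases the anhydro-tetrapeptide difference. Favor periplasmic transpeptidation if the precursor stays undetectable, 3-3 links decline and the difference survives. Otherwise, simulate both placements and report the prediction as unresolved.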